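When the program SOAPdenovo-Trans reconstructs few genes from gently trimmed RNA reads, a hasty reader blames shallow sequencing. Yet stricter trimming can recover many more, probably because leftover errors or adapters trouble this program more than its rivals.

Likewise, the protease caspase-8 seems poor at cutting the protein gasdermin E in near-neutral buffer, but does markedly better in mild acid, for unknown reasons. Each performer is underrated because the customary conditions suit it badly.

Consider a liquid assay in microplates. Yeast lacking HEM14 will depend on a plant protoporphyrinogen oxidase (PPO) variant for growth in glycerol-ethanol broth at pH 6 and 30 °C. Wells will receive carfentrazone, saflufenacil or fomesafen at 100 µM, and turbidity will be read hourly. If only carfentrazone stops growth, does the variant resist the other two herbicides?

Three unlike compounds face one set of conditions, so an apparent failure may reflect a poor fit to those conditions. The broth stands where the trimming and buffer stood, and an underrated herbicide would make the enzyme look resistant.

On agar, saflufenacil is weaker at pH 6 than at pH 3, probably through poorer uptake, while carfentrazone behaves oppositely. The same should be suspected in broth. Unlike the program and the protease, however, fomesafen may not be rescued by adjustment. Although potent against the enzyme, it can fail on plates at either pH.

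No resistance can yet be claimed. Optimise pH for each herbicide by testing wild type in broth at pH 3 and 6, with matched solvent controls. Use twofold steps around the agar doses, 500 µM for saflufenacil and 100 µM for carfentrazone. Judge the variant only where wild type barely grows. If a compound never achieves that, use enzyme or whole-plant assays.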